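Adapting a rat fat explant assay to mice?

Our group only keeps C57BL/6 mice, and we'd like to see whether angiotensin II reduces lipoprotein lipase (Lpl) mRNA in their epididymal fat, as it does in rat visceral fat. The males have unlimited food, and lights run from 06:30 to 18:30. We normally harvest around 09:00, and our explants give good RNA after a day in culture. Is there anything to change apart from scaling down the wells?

Best answer: The main thing I'd change is the harvest hour. Make 12:30, six hours after lights-on, your starting candidate, and check it against other times.

In male rat perirenal fat, having eaten doesn't guarantee a response. The hormone suppresses Lpl in fat removed six or twelve hours after lights-on, whereas fat removed at lights-on or halfway through the night appears indifferent. The probable explanation is a daily rise and fall in phospholipase C β4, which transmits the inhibition. Your usual harvest is just 2.5 hours into the light, which is uncharted even for rats and uncomfortably near a time that fails.

The rat evidence is slim, and you are changing both species and depot, so find your own window:

1. Collect pilot groups at 06:30 and 12:30. Add 18:30 and 00:30 if possible, in case mice differ. Work quickly and log actual times.
2. Let the mice eat and drink until the end, including on the cart. Fasting can silence rat tissue even at a good hour.
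3. Freeze a little fat straight away, then divide the rest of each mouse's epididymal tissue between vehicle and 1 µM angiotensin II. That is a pharmacological reference dose. Never pool depots, as they can respond in opposite directions.
4. Give all groups the same settling period and one exposure length between 12 and 24 hours.
5. For each mouse, compute ΔΔCt = (Lpl Ct − reference Ct) with hormone − (Lpl Ct − reference Ct) with vehicle. Fold change equals 2^(−ΔΔCt).
6. Compare those ΔΔCt values across harvest times directly, and use their scatter to plan group sizes.

If nothing moves, verify timing and food access, blot the frozen fat for phospholipase C β4, and try 10-100 nM phorbol myristate acetate to stimulate the pathway below that enzyme. A flat result at 09:00 alone wouldn't show that mice lack the response.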